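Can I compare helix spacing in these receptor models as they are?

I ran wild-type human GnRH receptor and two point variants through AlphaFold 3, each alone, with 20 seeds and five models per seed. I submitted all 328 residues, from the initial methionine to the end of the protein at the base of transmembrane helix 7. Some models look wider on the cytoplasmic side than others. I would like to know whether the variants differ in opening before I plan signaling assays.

Best answer: Yes, measure the models you have.

With many GPCRs, you would need another prediction first. AlphaFold 3 can tuck a long, disordered C-terminal tail into the cavity where G protein or arrestin binds. Even at low confidence, that tail can act as a partner and bias the helices toward opening, so you would cut the input after helix 8 and rerun it. Your protein, however, ends at helix 7. It has no tail to insert, and trimming it would only damage the helical bundle.

For every model, measure two intracellular Cα distances. Use 3.50 to 6.36 in generic numbering and, since you have no helix 8, a pair such as 5.58 to 7.53. Add two distances across the ligand pocket. Plot each pair of distances as a two-dimensional histogram for each variant, marking experimental active and inactive structures of this or related receptors.

A shift from wild type gives you a hypothesis for your assays. The fraction of open models does not tell you how much time the real receptor spends open.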